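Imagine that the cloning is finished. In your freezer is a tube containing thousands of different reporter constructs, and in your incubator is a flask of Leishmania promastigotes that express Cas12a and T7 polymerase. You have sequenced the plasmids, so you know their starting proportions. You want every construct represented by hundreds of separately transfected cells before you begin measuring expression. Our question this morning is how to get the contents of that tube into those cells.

Most people would line up many ordinary transfections in Tb-BSF, and they would need about a thousand to reach five million founders. Growing up a smaller pool won't help, because division only copies the founders you already have.

Remember three factors that multiply. Cutting the target gives roughly 25-fold. Changing to Lonza's Basic Parasite Nucleofector kit gives roughly another 20-fold, without touching the instrument settings. Loading 10⁸ cells gives you at least ten times the routine input. Together they let you expect about a million founders per cuvette, so divide variants times coverage by a million. Your thousand pulses become five.

At the bench, take up the washed cells in 100 µL of kit reagent. Add 20 µL carrying 10 µg of linear donor and 10 µg of template for an 18S crRNA. Use the kit cuvette, a Nucleofector 2b and one pulse of X-001. Recover in 20–50 mL and select after six hours.

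The kit figure has a narrow basis, one laboratory and L. mexicana. Check yours by limiting dilution, and sequence the finished pool against the plasmids.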